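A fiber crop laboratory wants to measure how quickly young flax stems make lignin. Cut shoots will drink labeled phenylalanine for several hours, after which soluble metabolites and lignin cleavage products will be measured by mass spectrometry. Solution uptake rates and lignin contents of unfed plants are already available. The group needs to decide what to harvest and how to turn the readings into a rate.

Begin with the label balance for one segment:

Free label = label entering − label leaving − label converted.

Each segment receives only what those below it pass on. If each transmits a fraction f, segment n receives U × f^(n−1), where U is uptake rate × time × feed concentration. Strong capture at the base thus deprives everything above it, whatever the native pools look like.

Subtracting unfed lignin synthesis from U cannot give the upper free pool. Extra phenylalanine appears to accelerate conversion, and the remainder includes label in other compounds and organs.

For Arabidopsis, expect a drop of roughly 20–30-fold beyond the first 2 cm. Capture is an inferred explanation and flax may differ, so first measure labeled and unlabeled pools in successive, rinsed 2 cm pieces.

If the base dominates, pool about ten basal pieces per replicate at several times. Then calculate:

Labeled lignin flux = slope of released labeled monomers against time × (total lignin/total released monomers).

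Compare feed concentrations before treating this as the native rate.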